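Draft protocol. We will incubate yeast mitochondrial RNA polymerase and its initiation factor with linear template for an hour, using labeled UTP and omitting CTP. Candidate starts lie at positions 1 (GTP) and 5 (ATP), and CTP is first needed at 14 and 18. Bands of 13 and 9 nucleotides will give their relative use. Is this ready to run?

Comments. Origin is being inferred from size, so anything else of that size joins the count. Small-RNA sequencing suffers similarly when viral fragments fall in the window used to count silencing RNAs.

Here, downstream RNA that leaks through to the second stop would measure 13 nucleotides and exaggerate upstream use. This enzyme's leakiness needs measuring, and meanwhile that band gives only an upper limit. Identify its 5′ end as follows.

1. Run a matched reaction labeled only with γ-32P ATP, plus an inactive-enzyme control. Skip phosphatase.
2. Take polymerase-dependent label at 13 nucleotides as read-through, and measure the long-to-short ratio.
3. Use that ratio to subtract read-through from the body-labeled band, adjusting for labeled phosphates, before calculating shares.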